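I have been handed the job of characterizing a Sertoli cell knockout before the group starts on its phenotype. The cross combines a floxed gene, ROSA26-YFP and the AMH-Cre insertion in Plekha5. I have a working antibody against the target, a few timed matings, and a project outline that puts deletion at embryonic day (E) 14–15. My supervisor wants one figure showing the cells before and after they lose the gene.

What does that date actually tell me? It means deletion was detectable by then, given the stages and assay someone chose. This driver can label essentially every Sertoli cell by E12.5, with protein disappearing about a day later. My "before" panel could easily be an "after."

With few litters, I will stain E12.5 first. If labeling is complete, I must go back to E11.5, sexing by PCR. If that is also fully labeled, I can only write "by E11.5." I will add E13.5, then E14.5 if protein persists.

I need two fractions per embryo: Sertoli cells expressing YFP, and YFP-positive cells lacking protein. I will identify cells by GATA4 or WT1 plus position in cords where present, excluding the PAX8-positive rete, where the driver is inactive. Cre-positive reporter embryos with wild-type target alleles will show normal labeling.

Protein lingering at E12.5 would not mean failure, so I will test excision by PCR on sorted fetal YFP-positive cells. The early timing rests on thin evidence and other labs' results are mixed, so I must check it here.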